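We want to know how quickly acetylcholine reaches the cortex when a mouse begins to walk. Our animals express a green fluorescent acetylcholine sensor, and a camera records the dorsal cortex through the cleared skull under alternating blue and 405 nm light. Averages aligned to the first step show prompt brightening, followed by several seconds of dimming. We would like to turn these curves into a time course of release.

Light crosses blood on its way to the sensor and again on its way out. Approximately, F = S × T, where S is fluorescence without absorption and T is round-trip transmission. For small changes,

ΔF/F ≈ ΔS/S + ΔT/T.

Less blood raises T. Through cleared skull, locomotion can therefore produce fast brightening and then slow dimming with S constant. Constriction of overlying vessels may explain the brightening, although this is unconfirmed.

The 405 nm channel has its own T, because absorption and penetration depend on wavelength. Subtracting it need not cancel the second term.

Plain GFP ignores acetylcholine, so its ΔF/F ≈ ΔT/T. Hence,

ΔS/S ≈ (ΔF/F in sensor mice) − (ΔF/F in GFP mice).

Record GFP mice with matching surgery, expression pattern, optics and walking speed. Process both groups identically, subtract by region, and bootstrap mice and then onsets. Brightness and background differ, so the estimate is approximate, and only a clear excess supports release.

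Replacing bone with glass largely removes the fast term but leaves the dimming. Evidence is limited, so check both phases in your controls.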